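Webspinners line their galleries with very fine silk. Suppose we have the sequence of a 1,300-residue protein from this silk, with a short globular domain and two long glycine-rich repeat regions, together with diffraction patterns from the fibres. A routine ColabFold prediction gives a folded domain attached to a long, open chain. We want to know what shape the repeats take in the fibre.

Start from how the prediction is made. A search gathers similar sequences, and AlphaFold2 infers structure largely from their alignment. The information available at residue i therefore depends on its depth:

N(i) = the number of aligned sequences with no gap at position i.

Depth reflects the search as well as the databases. Glycine-rich sequences readily match by chance, so search programs suppress compositionally biased matches. This is probably why ColabFold's MMseqs2 can leave N(i) near one across repeats while covering an adjacent domain. Unsupported repeats tend to emerge as coil, and every model using that alignment inherits the problem.

It follows that coil has two possible explanations, real disorder or missed sequences. To probe the second, we must measure N(i) and, where it is low, change the search.

1. We split the protein between domains into fragments under about 1,000 residues. Masking would recreate the missing coverage, so the repeats stay unmasked.
2. We search UniRef90, small BFD and MGnify with Jackhmmer and combine the results, which can be hundreds of times more numerous.
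3. We provisionally require 50% query coverage and 20% identity. Homologues of the short domain may fail the coverage rule, in which case we loosen it.
4. We recalculate N(i), because the comparison is informative only if the repeats gained depth.
5. We predict five models, resampling the alignment through eight ensemble passes (distinct from recycles), and relax them with Amber.
6. We compare topology across models, independent runs and both repeat regions, recording each domain's depth and pLDDT for both searches.

A recurring fold, even near pLDDT 50, becomes an alignment-dependent hypothesis with uncertain atomic details. This reasoning has had little testing, shared composition need not mean homology, and AlphaFold2 can fabricate solenoids. We therefore finish by comparing simulated diffraction with our fibre patterns, adding NMR and electron microscopy where possible.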